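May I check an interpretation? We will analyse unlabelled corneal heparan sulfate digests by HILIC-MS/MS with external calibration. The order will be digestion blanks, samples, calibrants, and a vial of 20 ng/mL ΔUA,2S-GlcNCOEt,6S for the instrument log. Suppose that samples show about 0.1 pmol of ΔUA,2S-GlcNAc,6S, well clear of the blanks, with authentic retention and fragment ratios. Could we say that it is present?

A faint peak and a closely related reference compound in the same method raise the question of which supplied the signal. When a reference is added to every sample, its background persists however little analyte there is. Used that way, yours can mask ΔUA,2S-GlcNAc,6S up to around 0.25 pmol, perhaps through an N-acetyl impurity.

That requires the reference to reach the sample injections. You calibrate externally, and the analogue sits in its own vial. Because it runs last, it cannot carry over into those samples either. Your digestion blanks already represent the reagents that the samples receive.

The ordinary reading would therefore hold. With matching retention, matching fragments and a signal well above those blanks, report the disaccharide as present in the corneal digests.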